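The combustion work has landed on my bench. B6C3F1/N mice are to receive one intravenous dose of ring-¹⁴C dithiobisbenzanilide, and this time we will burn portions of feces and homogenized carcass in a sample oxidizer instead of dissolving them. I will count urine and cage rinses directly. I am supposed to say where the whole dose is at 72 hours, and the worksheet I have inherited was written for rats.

My oxidizer can only recover carbon that is still in the sample. These mice exhale a few percent of this compound's label as CO₂, roughly five to ten times as much as rats, so the inherited worksheet would leave me short even with perfect combustion.

I need to catch that carbon while the animals are alive. I will house them singly in glass chambers and draw the air through two isopropanol traps, then two 1 N NaOH traps, on wet ice. I will collect throughout the 72 hours, count the trap fluids by scintillation and add them to the worksheet.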